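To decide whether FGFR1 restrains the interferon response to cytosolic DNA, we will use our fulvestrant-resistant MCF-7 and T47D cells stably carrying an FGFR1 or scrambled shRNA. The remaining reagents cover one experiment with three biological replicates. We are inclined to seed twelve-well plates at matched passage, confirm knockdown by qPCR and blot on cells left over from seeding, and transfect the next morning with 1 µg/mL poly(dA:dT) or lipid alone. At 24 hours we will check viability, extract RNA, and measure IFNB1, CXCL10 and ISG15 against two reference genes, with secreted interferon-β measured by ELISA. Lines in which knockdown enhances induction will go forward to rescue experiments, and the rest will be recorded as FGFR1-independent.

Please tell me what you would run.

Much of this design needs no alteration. The lipid controls expose baseline shifts, and rescue will test any positive result. Negative lines get no second look, however, so it is worth asking whether the two groups will still differ in FGFR1 when the response is read. A check at seeding cannot show that. There is a hazard here that had to be discovered by doing the experiment and could not be inferred from the design. Stimulation with poly(dA:dT) sometimes restores FGFR1 mRNA in knockdown cells, even completely, while leaving control cells unchanged. Evidence is sparse, so it may not happen in your lines, but checking takes only primers you already have.

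I would run the three replicates with FGFR1 included in the 24-hour qPCR for all four combinations of shRNA and treatment. Compare knockdown with scrambled within each treatment. If, for example, a fifth remains with lipid alone but nearly all is present after DNA, record a lack of enhancement as inconclusive. Advance lines showing enhancement, and accept a negative only where depletion lasted.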